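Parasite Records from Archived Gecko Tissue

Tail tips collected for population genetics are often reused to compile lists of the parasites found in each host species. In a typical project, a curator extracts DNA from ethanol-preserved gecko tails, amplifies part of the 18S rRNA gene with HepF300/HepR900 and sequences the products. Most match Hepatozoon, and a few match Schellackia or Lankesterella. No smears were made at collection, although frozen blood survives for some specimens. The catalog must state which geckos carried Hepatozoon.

A sequence identifies the template that dominated the reaction. Despite being designed for Hepatozoon, this primer pair favors the eimeriorinids Schellackia and Lankesterella in mixed infections. Copying each best match into the catalog can therefore omit Hepatozoon from co-infected hosts, and good trace quality offers no protection.

For every eimeriorinid read, list that genus as present and leave Hepatozoon undetermined. Retest the specimen with hemogregarine-specific primers, such as the HEMO pair. Alternatively, use melt-curve qPCR calibrated with known controls, and confirm any second peak by sequencing. Accept any verified positive, and reserve "not detected" for a negative independent molecular test. With P positive and U unresolved specimens among N, give detected prevalence as P/N to (P+U)/N.

Use blood wherever it survives, since tail tissue may miss roughly a third of the infections detectable in blood. Note the material beside every negative result.

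The primer preference is documented from few infections, and its strength is unknown. Where co-infection records matter, check it by amplifying known mixtures of the two templates.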